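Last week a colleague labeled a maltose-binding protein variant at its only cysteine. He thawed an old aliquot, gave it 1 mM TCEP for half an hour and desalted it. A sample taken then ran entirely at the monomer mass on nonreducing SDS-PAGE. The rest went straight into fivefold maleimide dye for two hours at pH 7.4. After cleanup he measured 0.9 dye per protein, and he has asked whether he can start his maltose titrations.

His preparation is sound, and he can start. The thing to consider with an old cysteine stock is whether it has become a disulfide dimer. Some of these dimers persist in TCEP and need about 10 mM DTT. If that goes unnoticed and labeling is stretched overnight, dye can accumulate on lysines while the probe still appears to work.

His gel rules out that chain of events. The sample was taken after TCEP treatment and run without reductant, so surviving dimer would have appeared at twice the monomer mass. There was none, which means TCEP was adequate for this protein. He also labeled promptly and kept the reaction short, which strongly favors the thiol over amines. The value of 0.9 can therefore be read in the ordinary way, as roughly 90% labeling of the cysteine.

Repeating the preparation with DTT would cost protein without correcting anything. He should store the conjugate in the dark, record a buffer-only titration to account for dilution, and fit the maltose response as usual.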